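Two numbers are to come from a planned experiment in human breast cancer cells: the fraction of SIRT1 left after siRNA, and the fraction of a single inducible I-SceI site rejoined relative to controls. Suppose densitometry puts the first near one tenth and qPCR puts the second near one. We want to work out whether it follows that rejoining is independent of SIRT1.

Begin with how each number arises.

1. The western reports total protein averaged across cells. Any direct contribution to repair depends on protein at the break during repair. Inferring independence assumes that losing the first removes the second.

2. That assumption is unsafe in these cells. Strong bulk knockdown can leave substantial SIRT1 chromatin immunoprecipitation (ChIP) signal at the break, with recruitment merely reduced or delayed. The cause is unsettled: a small pool might supply one site, some cells might be poorly transfected, or the antibody might cross-react.

3. Normal repair therefore fits both an unnecessary enzyme and a necessary one that still arrives. We need a local quantity. ChIP beside the cut supplies it as percent input = 100 × f × 2^(Ct of input − Ct of ChIP), where f is the amount of input chromatin divided by the amount used for the pull-down. Recruitment is the rise above the uninduced value.

4. A delayed rise looks like zero early on, so we need a series. As starting conditions, transfect 25 nM targeting or non-target siRNA daily for three days, then induce for 4 hours on day four, using 1 µg/ml tetracycline for a tet-controlled nuclease. Sample uninduced cells and 0, 4, 16, 24 and 48 hours after washout.

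5. Bulk and local values must be comparable, so they should share material. Crosslink at room temperature with 0.5 mM disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde for 10 minutes. Sonicate, blot part for SIRT1 and acetyl-p53, and keep the rest for ChIP.

6. Binding does not report activity, so precipitate the substrate mark H4K16ac as well as SIRT1, and set both against repair at each time.

7. A zero is informative only when the assay detects recruitment. Independence, within assay sensitivity, thus requires a clear rise in controls and none at any time after knockdown.

The two original numbers warrant "unresolved". Run the series, and where recruitment persists, keep that verdict and try a knockout or degron with the local measurements repeated.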